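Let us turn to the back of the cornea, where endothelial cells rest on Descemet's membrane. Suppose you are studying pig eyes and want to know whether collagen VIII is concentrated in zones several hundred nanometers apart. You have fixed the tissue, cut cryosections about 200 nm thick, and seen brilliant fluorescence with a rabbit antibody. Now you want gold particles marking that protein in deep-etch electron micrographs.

Build your label in three layers: the rabbit primary, a plain goat anti-rabbit IgG with nothing attached, and 12 nm gold directed against goat. We call the middle layer a bridge.

Why not simply use gold anti-rabbit? In a tightly cross-linked matrix, you may get only a scattering of particles from a section that fluoresces beautifully. The likely reason is the conjugate's bulk. A plain antibody may slip in, find the primary, and offer the gold more sites within reach.

At the bench, everything happens at room temperature except the overnight steps, which are at 4°C. Refix your mounted sections in 4% paraformaldehyde for twenty minutes, wash, and quench with 50 mM glycine in PBS. Block overnight with 2% BSA in PBS. Choose IgG-free BSA and leave out goat serum, because your gold can bind both bovine and goat IgG. The primary goes on in that buffer for a second night, followed by three twenty-minute PBS washes.

Now add the bridge. A sensible first guess is two to three hours at whatever concentration you used for the fluorescent secondary. Wash again, and give the gold two hours at about one in fifteen in blocking buffer. Finish with three ten-minute washes and 2% glutaraldehyde.

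This approach rests on slender, qualitative evidence, so test it in your cornea. Stain a neighboring section with two layers and count particles per length of membrane. Adjust the bridge concentration against sections missing the primary or the bridge. Include an exposed surface antigen to tell bad reagents from poor access, and compare with super-resolution fluorescence if you can.

What does it cost you? The particle may sit another ten to fifteen nanometers from its epitope. Your widely spaced zones can tolerate that, whereas features twenty nanometers apart could not.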